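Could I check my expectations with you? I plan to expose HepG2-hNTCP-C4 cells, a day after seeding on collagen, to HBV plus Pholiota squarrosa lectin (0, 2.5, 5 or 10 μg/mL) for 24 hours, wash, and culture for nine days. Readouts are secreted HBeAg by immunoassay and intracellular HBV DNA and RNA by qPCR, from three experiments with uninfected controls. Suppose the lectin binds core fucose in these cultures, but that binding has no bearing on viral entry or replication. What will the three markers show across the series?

If binding core fucose has no bearing on entry or replication, each dose should leave about the same number of cells infected, with about the same amount of cccDNA. HBeAg, viral RNA and newly made DNA all derive from that template, so they should track together.

Could the lectin lower them anyway by harming the cells? Fewer viable cells would mean less HBeAg per well, which could pass for inhibition. That would take substantial cell loss or damage lasting well beyond the wash. The strongly cytotoxic lectins generally carry a ribosome-inactivating subunit or extensively cross-link surface glycoproteins. This one is a very small lectin, with subunits of about 40 amino acids, narrow specificity and no catalytic domain. Your top dose is roughly 2 μM in subunits, applied to a robust hepatoma line for one day and followed by nine days without it. I see little reason to expect enough damage to shift the markers.

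So I'd expect a flat series. HBeAg, intracellular HBV DNA and HBV RNA should all be clearly positive in infected wells and at background in the uninfected controls. At 2.5, 5 and 10 μg/mL, each should sit at about 100% of the no-lectin value, with ordinary scatter among your three experiments and no trend with dose.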